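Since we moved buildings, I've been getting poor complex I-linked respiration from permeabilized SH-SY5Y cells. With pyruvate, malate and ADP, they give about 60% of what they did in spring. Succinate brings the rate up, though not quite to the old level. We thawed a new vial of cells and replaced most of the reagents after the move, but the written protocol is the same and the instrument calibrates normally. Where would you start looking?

I'd start with the replacement reagents, especially the pyruvate. Substantial recovery with succinate suggests that the main limitation is NADH supply or complex I, and the remaining shortfall could simply be the missing complex I contribution. Pyruvate deteriorates in solution, so make it fresh that day and use 5 mM. Check that the malate is the L form and was neutralized, and that stock calculations match the formula weights on the new bottles.

On the next low ADP plateau, add fresh pyruvate, then fresh malate, then 10 mM glutamate, waiting between additions. A response to either fresh stock identifies the culprit, while a response only to glutamate points to pyruvate transport or dehydrogenase activity. Follow with extra ADP to confirm saturation.

Next I'd suspect the digitonin, because potency varies between lots. Add 10 µM cytochrome c in the same run. A rise above about 10 to 15% suggests outer membrane damage and a need for less detergent, whereas a response to extra digitonin means you were using too little. A new lot deserves a fresh titration either way.

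If none of that helps, look for rotenone carryover, which gives just this pattern and is plausible if syringes or wash bottles were mixed up in the move. Soak chambers and stoppers in 70% and then absolute ethanol, rinse well, and repeat with clean syringes and untouched stocks. Run intact cells in culture medium alongside, with an uncoupler titration. A normal maximum there sends you back to the permeabilized assay, including the pH and composition of its medium.

If intact respiration is also low in clean chambers, turn to the cells. SH-SY5Y metabolism shifts with passage, confluence and serum lot. Give them two or three passages after thawing, test for mycoplasma, verify the count, and compare them with a vial from the spring batch, ideally in the old serum. Hang on to any reagents left from before the move, as swapping them back in is your best fallback.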